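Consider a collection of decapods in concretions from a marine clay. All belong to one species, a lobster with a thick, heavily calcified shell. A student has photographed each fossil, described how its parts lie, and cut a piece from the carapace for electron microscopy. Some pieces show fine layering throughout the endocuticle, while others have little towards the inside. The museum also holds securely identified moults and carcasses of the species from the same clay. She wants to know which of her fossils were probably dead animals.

A hasty reading could mistake a damaged section for a moult, because an inner layer that has split away takes its laminae with it. With sound sections, however, the student can reasonably use lamination in the usual way. Decapods resorb inner cuticle before moulting, so loss of inner laminae suggests a moult and their retention suggests a carcass.

That reasoning can fail in thin-shelled prawns, whose moults may keep even the fine inner laminae, possibly because lightly calcified animals resorb less. Such fossils must be sorted by muscle and selective carapace loss. This animal is a heavily calcified lobster, the kind for which the criterion was developed, so she proceeds as follows.

1. Prepare flat sections from the same position on each carapace. Fractures are uneven and tend to separate the layers.
2. Identify the outer and inner faces, which are easily confused, and set aside pieces whose inner part is damaged or obscured.
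3. Section the museum's moults and carcasses in the same way, making sure they were identified without using lamination. The criterion rests on few specimens even in lobsters, and these let her confirm how it appears in her species.
4. Follow the endocuticle inward in each new section. Provided the references differ as expected, record "probable carcass" where lamination continues to the inner edge and "probable moult" where the inner laminae are lost.
5. Compare each assignment with the photographs. A displaced carapace beside an otherwise articulated body supports moulting if burial was quiet and rapid. Separation of the entire cephalothorax from the pleon is more typical of decay.
6. Record the evidence for each decision, leaving unclear or conflicting cases unassigned.

The well-laminated specimens that pass these ordinary checks are her probable dead animals.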